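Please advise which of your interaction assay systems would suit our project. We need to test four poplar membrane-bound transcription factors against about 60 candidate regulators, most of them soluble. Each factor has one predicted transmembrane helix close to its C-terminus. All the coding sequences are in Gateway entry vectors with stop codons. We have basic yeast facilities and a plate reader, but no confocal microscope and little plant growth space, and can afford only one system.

We recommend the Gateway-compatible GAL4 yeast two-hybrid system, using the four full-length factors as preys, with anchorless versions alongside. Tail-anchored proteins can activate the nuclear reporters, and removing the anchor can erase interactions, because that region may bind or position the partner. Not every pair will need it, and the soluble portion represents the released nuclear form, so test both. The assay needs no microscopy or plants.

- Use your existing clones as they are, because the GAL4 domains are fused at the N-terminus. Check the reading frame first. Make four new entry clones, each ending with a stop codon just before the predicted helix.
- Put the factors in the activation domain vector, such as pDEST22, and the regulators in the DNA-binding domain vector, such as pDEST32. Transcription factors often activate the reporters by themselves when used as baits.
- Test every bait against empty prey on medium lacking histidine, with 0 to about 50 mM 3-AT, and use the lowest concentration that stops growth. Truncate strong autoactivators or test them in the reverse orientation.
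- Transform baits and preys into compatible strains of opposite mating type and mate in 96-well format. The 480 pairs plus controls fit on seven plates per replicate. Include empty vectors, a known interacting pair and an unrelated tail-anchored prey from the same membrane to reveal sticky helices.
- Select diploids on -Leu/-Trp, spot onto selective medium and score after three to five days at 30°C. Retest positives from fresh transformants, using your plate reader for a liquid beta-galactosidase assay as the second reporter.

Keep any tail-anchored regulators intact too. For other membrane-bound regulators, use their soluble domains and treat negatives as inconclusive. Confirm expression by western blot for any construct that gives no hits, and verify your key pairs by pull-down or co-immunoprecipitation, comparing anchored and anchorless forms.

Split-ubiquitin would be the better purchase only if your main interest is multipass partners, such as intramembrane proteases. You would then need a version that places the bait tag on the cytosolic N-terminus, since a C-terminal tag would probably face the lumen.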